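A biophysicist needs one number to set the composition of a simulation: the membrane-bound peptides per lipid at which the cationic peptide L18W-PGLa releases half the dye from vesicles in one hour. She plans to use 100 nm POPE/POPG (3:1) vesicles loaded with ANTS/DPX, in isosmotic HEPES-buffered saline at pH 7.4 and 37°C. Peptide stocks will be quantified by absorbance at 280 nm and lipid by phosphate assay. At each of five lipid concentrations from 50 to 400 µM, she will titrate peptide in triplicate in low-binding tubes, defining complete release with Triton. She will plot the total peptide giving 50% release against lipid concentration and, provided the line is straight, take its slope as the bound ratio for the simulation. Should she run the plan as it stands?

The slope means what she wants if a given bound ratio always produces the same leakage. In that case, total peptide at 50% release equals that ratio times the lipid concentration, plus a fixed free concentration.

How much of her answer rests on that model being true? If nearly all the peptide were bound, very little would, since total peptide over lipid would give the ratio directly. At only 50 to 400 µM lipid, I cannot assume that. Much of it may remain in solution, and her plan divides it between water and membrane without observing either share. Fortunately, the tryptophan at position 18 offers a way to observe them, because its emission shifts to shorter wavelengths on entering a bilayer.

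Nothing stated tells me that the two approaches would disagree, and only experimental evidence, so far limited, indicates that they do. For L18W-PGLa on these lipids, leakage can imply severalfold stronger partitioning than the spectra show, even when the plot is straight, and partitioning itself changes with peptide and lipid concentration. Her slope is thus only an apparent ratio.

I would have her change the plan. She should find the five half-release doses as intended, then take tryptophan spectra of matching dye-free samples after an hour at 37°C, with vesicle blanks subtracted. A two-band fit, referenced to known peptide in buffer, gives the free concentration. Subtracting that from the dose and dividing by lipid gives the ratio to simulate, quoted for the lipid concentration she chooses to model.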